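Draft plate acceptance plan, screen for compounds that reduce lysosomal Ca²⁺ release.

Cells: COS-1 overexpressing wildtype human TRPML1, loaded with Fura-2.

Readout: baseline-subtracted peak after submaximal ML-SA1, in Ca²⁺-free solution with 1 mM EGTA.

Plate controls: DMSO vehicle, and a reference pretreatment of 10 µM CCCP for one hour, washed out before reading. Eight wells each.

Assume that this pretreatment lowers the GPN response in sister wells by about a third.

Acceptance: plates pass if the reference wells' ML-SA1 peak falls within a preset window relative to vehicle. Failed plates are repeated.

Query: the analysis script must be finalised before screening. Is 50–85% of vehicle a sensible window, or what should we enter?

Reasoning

Where does 50–85% come from? It seems to assume that a one-third fall in the GPN response predicts a similar fall with ML-SA1. Do the two probes measure the same thing? Not quite. GPN gives a rough measure of releasable calcium without needing TRPML1. A submaximal ML-SA1 peak depends on both the store and how readily the channel opens.

Does CCCP leave the channel alone? Probably not. It stresses mitochondria and can raise reactive oxygen species, which activate TRPML1. An hour of that could partly drain lysosomes, explaining the GPN result, while leaving the channel more responsive. A submaximal agonist dose leaves room for that sensitisation to show. Depolarised mitochondria also take up less calcium, which can enlarge a cytosolic peak.

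Would washout fix this? It removes the drug, but oxidative changes need not reverse so quickly. Could calcium entry through surface TRPML1 confuse matters? The EGTA largely rules that out. Is well noise the problem? Eight wells should give a reasonable mean, but they cannot rescue a wrongly centred window.

So which way will the reference move? A smaller store pushes it down, and easier opening pushes it up. I think there is a substantial chance that it lands near or above vehicle, although I can't give a trustworthy percentage. Good plates would then fail, and repeats would fail for the same reason.

I would not enter 50–85%, or guess another window for CCCP. Use a direct TRPML1 inhibitor such as ML-SI3 as the reference. Run it against vehicle on a few pilot plates at your exact ML-SA1 dose. Finalise the script now with the limits as input parameters, then lock them at the pilot mean plus or minus three between-plate standard deviations before screening, provided that range sits clearly below vehicle.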